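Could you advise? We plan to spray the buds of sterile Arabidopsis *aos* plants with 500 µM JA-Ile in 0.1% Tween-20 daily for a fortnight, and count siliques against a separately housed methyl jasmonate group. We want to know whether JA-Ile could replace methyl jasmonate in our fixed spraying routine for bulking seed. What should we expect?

You are dosing enclosed organs from outside, which misleads whenever failure to get in is read as a fact about the biology. Blots can similarly miss curli fibres in gut tissue, possibly because debris shields them from the acid that should break them up. Sprayed JA-Ile probably struggles to reach anthers within buds, so it can look inactive despite being the true hormone.

But you are asking only whether this spray yields seed. A compound that cannot get in is as useless for that as an inactive one, so the count answers you either way.

Run the comparison as planned, without delivery checks. Expect almost no siliques from JA-Ile, and expect to keep using 440 µM methyl jasmonate.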